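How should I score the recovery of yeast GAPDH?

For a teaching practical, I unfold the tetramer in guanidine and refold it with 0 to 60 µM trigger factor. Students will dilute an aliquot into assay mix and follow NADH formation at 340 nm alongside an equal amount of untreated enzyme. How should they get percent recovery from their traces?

Have them record until the slope stops rising, allowing 30–60 minutes at first. Subunits held by trigger factor can be almost folded, but rebinding in the cuvette delays their assembly into active tetramers. This lag can exceed ten minutes and grows with chaperone concentration, so initial rates increasingly understate recovery along your series.

Students should fit each trace's steepest sustained straight stretch, subtract the blank slope, and express the result as a percentage of the untreated enzyme's slope, obtained likewise. Try the 60 µM sample beforehand to check the timing for your enzyme.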